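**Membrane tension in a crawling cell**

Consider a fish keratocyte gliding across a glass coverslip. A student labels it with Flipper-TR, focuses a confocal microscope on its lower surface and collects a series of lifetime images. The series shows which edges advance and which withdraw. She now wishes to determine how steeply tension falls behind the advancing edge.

The measurement must exclude the outermost membrane. Even withdrawing edges carry a high-lifetime rim 1–2 µm wide, apparently because the section includes unadhered membrane reading about 0.25 ns higher. An edge-minus-centre difference would count this as gradient.

Instead, plot lifetime against distance d from the edge. Discard the width over which the rear profile flattens, initially 2–3 µm, and fit τ(d) = a − G·d to the front out to 10–12 µm. G is the gradient. This window is provisional, so confirm that starting 1 µm deeper barely changes G.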